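Dear student,

A quick look at fly wings with overactive TOR growth signalling suggests that the gene regulator Yorkie is inhibited, since two of its products decline. Yet its transcriptional activity isn't detectably reduced. Possibly a cell-death response lowers both. A downstream sign can fade while its source carries on, which brings me to your project.

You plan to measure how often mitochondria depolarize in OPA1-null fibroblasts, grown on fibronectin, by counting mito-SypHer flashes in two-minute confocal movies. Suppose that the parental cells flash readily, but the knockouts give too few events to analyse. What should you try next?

Your readout is downstream too, so the mutation could silence it separately. Depolarization corresponds to Yorkie's activity, and the flash, a matrix pH response, to its products. OPA1 loss can nearly abolish that response while depolarizations continue normally. Longer movies would then only make an underestimate more precise. Not every laboratory finds the same, so check your own cells.

Add 20 nM TMRM and record both channels concurrently, at one frame per second or faster. Mark sudden, reversible TMRM drops first, and then score whether SypHer rises within a frame of each. Confirm that about 90% or more do so in the parental line. Then bring me two numbers for each genotype: the depolarization frequency, and the share of depolarizations that flash.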